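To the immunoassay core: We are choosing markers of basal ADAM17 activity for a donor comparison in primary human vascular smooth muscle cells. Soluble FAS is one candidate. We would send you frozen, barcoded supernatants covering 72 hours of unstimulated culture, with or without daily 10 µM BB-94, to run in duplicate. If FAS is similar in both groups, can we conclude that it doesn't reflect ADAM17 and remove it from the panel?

Thanks for the details. Your selection rule makes a drug the reference standard for a marker that builds up slowly. Whenever a reference misses real dependence, a valid marker fails the test, and the fault is assigned to the marker.

BB-94 is such a reference for FAS in these cultures. It reduces multi-day release only weakly, as does 50 µM GM6001, while ADAM17 depletion reduces it clearly. The reason hasn't been worked out. We could return perfectly accurate concentrations and you would still strike off a readout that depends on your enzyme.

Similar values would therefore not show independence from ADAM17. Please qualify the marker by stable knockdown. Send 72-hour media from cells carrying each of two lentiviral ADAM17 shRNAs, plus non-targeting, empty-vector and untransduced controls, covering two isolates and at least three biological replicates. Record cell counts, and confirm that depletion holds across the collection. Media from cells separately overexpressing TIMP-1, TIMP-2 and TIMP-3 would add support if only the last lowers FAS. Keep FAS as a candidate if it falls with both shRNAs.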